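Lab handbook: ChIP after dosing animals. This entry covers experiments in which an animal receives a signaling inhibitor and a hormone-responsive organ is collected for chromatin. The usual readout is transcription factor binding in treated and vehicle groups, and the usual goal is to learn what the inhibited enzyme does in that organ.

1. Assay the gene's activating and suppressing hormones from 30 minutes to 24 hours, including harvest. Blocking a downstream step can raise the upstream hormone, producing a hormone-sized response that vehicle controls cannot explain. Findings vary between labs, so check your own animals.
2. Include a structurally unrelated inhibitor that engages the target without raising that hormone. Effects common to both drugs are probably on-target.
3. Give the hormone itself, timed separately. Effects shared only with the hormone-raising drug are probably indirect.
4. Confirm by blocking the hormone, because drugs also differ in potency and selectivity.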